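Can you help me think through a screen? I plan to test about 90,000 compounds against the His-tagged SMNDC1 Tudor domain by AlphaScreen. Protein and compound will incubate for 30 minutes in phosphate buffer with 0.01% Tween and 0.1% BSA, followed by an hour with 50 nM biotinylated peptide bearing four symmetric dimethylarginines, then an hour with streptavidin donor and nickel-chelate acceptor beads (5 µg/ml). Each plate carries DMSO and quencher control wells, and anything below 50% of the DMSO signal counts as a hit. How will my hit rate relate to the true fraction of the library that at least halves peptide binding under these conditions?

Imagine that every plate shows a clean separation between DMSO and quencher wells, yet most hits later fail in a binding assay. Those controls showed that the signal was present and could be suppressed. They couldn't show why it fell in a compound well.

Working backwards, light depends on excitation at 680 nm, singlet oxygen reaching the acceptor, and emission escaping. Compounds that quench singlet oxygen or absorb the light can halve the signal with binding intact. Both partners must also stay on their beads, so metal chelators that disrupt nickel–His capture, and less commonly biotin mimics, will score too. Tween and BSA reduce aggregation and sticking, but prevent neither problem.

These artefacts only need to be as common as real inhibitors to double your hit rate. As rough expectations, interference affects a few tenths of a percent to a few percent of a diverse library, whereas real inhibitors of a small methylarginine-binding aromatic cage are probably around a tenth of a percent or fewer. For illustration, 0.5% interference gives 450 hits, against 45 from a true rate of 0.05%.

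There is also an error in the other direction. Four methylarginines per peptide and many proteins per bead create avidity, so halving individual binding events needn't halve the signal. You may miss weak inhibitors, but losing part of a small true population is unlikely to offset the false hits.

Expect your hit rate to overestimate the true fraction, probably severalfold and possibly tenfold or more. Retest hits at the same concentration, with the same buffer and beads, using a biotinylated His-tag linker in place of the protein and peptide, titrated to a similar signal. This exposes both optical and capture interference. Then run dose responses on compounds that spare that signal, and confirm them without beads, by fluorescence polarization or NMR. The confirmed fraction is your defensible estimate, though it will miss some weak inhibitors.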